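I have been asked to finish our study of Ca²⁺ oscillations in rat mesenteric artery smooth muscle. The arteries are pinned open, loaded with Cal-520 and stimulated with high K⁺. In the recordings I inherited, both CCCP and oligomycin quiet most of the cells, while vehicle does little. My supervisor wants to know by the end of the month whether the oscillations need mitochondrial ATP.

First I must repeat each treatment with and without a mitochondrial antioxidant. Oligomycin leaves the respiratory chain reduced, favouring reactive oxygen species (ROS) that can suppress oscillations. CCCP could produce the same picture through depolarization, so their agreement does not establish ATP loss.

I will run vehicle, 1 µM oligomycin for 20 minutes and 1 µM CCCP, each with and without 10 µM MitoTEMPO. For spike amplitude and frequency, I will calculate inhibition as 1 − after/before, then compare the antioxidant and antioxidant-free groups by Welch's test, with rats as replicates. I also need total ROS measurements, since a superoxide probe alone can miss the rise.

Rescue of oligomycin alone would mean that ROS contribute to its effect and CCCP probably acts differently. Rescue of both would suggest a shared oxidative cause. If inhibition persists, I will confirm that the ROS rise was prevented and measure ATP. Findings differ between laboratories, so I need to see how much rescue our own arteries show.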